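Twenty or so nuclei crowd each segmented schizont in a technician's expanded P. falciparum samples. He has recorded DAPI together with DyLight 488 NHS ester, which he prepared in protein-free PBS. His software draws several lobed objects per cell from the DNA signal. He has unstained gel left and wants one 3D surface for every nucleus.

Light from adjacent nuclei overlaps, lifting the valleys between them above threshold. Removing a signal that peaks in those valleys should therefore part them. Nuclear envelopes lie in the right place, but the ester in PBS alone favours dense organelles. Delivered in 3% bovine serum albumin/PBS, it traces those envelopes, plus parasite and host membranes.

It follows that he should stain fresh gel at 10 µg/mL in the albumin solution for 2.5 hours, wash, re-expand, image and threshold DAPI minus NHS. Validation is sparse, so he should check the surfaces against unprocessed DAPI for erosion and miscounts.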